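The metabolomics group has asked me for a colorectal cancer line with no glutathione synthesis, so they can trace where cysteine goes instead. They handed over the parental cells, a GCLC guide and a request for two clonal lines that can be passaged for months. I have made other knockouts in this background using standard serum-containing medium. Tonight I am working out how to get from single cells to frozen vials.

My first thought is that without glutathione GPX4 stops, so I should block ferroptosis. But pancreatic GCLC knockouts die chiefly through apoptosis, and vitamin E does not save them. Glutathione ethyl ester is no safe shortcut, since it may never restore the intracellular pool.

I will therefore start with 3 mM reduced glutathione, freshly dissolved at 0.92 mg per mL of medium, together with 100 µM β-mercaptoethanol, a 1:550 dilution of 55 mM stock. Both stay in from sorting onwards. Four good days on glutathione alone would tell me little, because that medium barely yields colonies. I will keep the stragglers and confirm them by sequence and blot.

These are colorectal cells, and labs have had mixed results, so I must check. I will withdraw support for 96 hours and measure viability and BODIPY C11 oxidation, comparing nothing, the combination, 10 µM vitamin E and 20 µM Q-VD-OPh, with a ferroptosis-positive control. If peroxides climb and vitamin E rescues, I will add it. The metabolomics group also needs to know about the added thiols.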